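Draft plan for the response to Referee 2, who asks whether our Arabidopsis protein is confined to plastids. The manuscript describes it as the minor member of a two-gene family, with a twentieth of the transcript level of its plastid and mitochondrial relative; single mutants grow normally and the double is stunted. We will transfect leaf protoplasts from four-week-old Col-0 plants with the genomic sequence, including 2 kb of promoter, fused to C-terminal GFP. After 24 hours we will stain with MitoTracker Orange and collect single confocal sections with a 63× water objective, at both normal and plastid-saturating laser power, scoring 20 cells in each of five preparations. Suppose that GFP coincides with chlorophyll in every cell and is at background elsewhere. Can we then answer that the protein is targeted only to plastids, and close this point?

Your images would establish plastid targeting, so the issue is how much the empty space elsewhere can tell us. Chlorophyll could leak into the GFP channel, but untransfected neighbours would expose that. MitoTracker bleed-through would create a mitochondrial signal, and you see none. Single sections miss some mitochondria, but hardly all of them in 100 cells. The genomic construct preserves alternative starts and splicing, and C-terminal GFP leaves an N-terminal presequence free. It could mask a peroxisomal signal, though nothing you describe points there.

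The genetics does point somewhere. The relative serves both plastids and mitochondria, yet plants lacking it grow normally as long as your gene is present. If the mitochondrial activity matters for growth, something must supply it in that mutant, and your protein is the obvious candidate. Alternatively, that activity may be dispensable or supplied another way, with the double mutant stunted purely through its plastids. The phenotypes cannot distinguish these readings.

Could a useful mitochondrial pool escape your imaging? I think it could. A gene with a twentieth of its relative's transcript level apparently suffices for normal growth, so little protein may be needed. A small fraction of that, spread among hundreds of mitochondria, could sit below background. Saturating the plastids helps, but also raises autofluorescence and gives you no calibrated detection limit. Moreover, Col-0 protoplasts still contain the relative, so they do not test the situation in which your protein would be needed most.

So I am confident that these data cannot support "only", although dual targeting remains just a possibility. Tell the referee that the fusion was detected only in plastids of leaf protoplasts, and that a minor mitochondrial pool is not excluded. To address that pool, run targeted mass spectrometry for unique peptides in purified mitochondria from the relative's single mutant, with plastid markers to measure contamination.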